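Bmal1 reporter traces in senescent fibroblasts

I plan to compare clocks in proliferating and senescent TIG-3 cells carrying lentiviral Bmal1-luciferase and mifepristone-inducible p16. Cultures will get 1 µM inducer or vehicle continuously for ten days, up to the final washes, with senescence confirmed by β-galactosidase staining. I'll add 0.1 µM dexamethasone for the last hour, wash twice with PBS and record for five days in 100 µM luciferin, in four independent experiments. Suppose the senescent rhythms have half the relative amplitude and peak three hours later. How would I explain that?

The leading explanation is that mifepristone blocked synchronization, so you couldn't attribute either change to senescence.

Might senescent cells simply respond differently to dexamethasone? Here the treated cultures almost certainly will, because your inducer is a potent glucocorticoid receptor antagonist. It binds at least as tightly as dexamethasone and is present in tenfold excess throughout the pulse, in the senescent arm only. Washing afterwards cannot restore the missed signal. Those cells will be poorly aligned, which lowers the dish's relative amplitude even if each clock is normal, and their phase may be set by handling and the medium change, which could shift the peak by hours. Four experiments would repeat the same bias, and β-galactosidase staining cannot separate the explanations.

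Synchronize both arms independently of that receptor, using forskolin or temperature cycles, ideally after several days of inducer washout with arrest confirmed. Also treat reporter cells lacking inducible p16 with mifepristone or vehicle. If the weaker, later rhythm persists only in the p16-induced cells, you can then link it to senescence.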